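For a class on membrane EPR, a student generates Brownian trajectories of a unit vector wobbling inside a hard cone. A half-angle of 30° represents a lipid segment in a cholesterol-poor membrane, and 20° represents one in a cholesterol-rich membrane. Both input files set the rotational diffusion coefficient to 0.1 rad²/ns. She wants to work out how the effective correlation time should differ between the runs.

Diffusion covers a squared angle proportional to Dt, so exploring a cone takes a time proportional to θ²/D. For narrow cones, τ ≈ 7θ²/(24D), with θ in radians.

Cancelling D between compositions can mislead in atomistic bilayers, where cholesterol may slow diffusion enough to offset confinement, although evidence there is mixed. Here the inputs make D identical, so it does cancel. The ratio is approximately (20/30)², and the narrower cone relaxes in a little under half the time. Check this by integrating each run's normalised correlation decay after subtracting its plateau.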